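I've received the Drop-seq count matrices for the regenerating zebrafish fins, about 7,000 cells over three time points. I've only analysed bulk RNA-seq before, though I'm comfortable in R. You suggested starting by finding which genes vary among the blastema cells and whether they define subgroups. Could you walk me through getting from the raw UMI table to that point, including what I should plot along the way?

I'd use Seurat, first to identify the blastema cells and then to analyse them alone. Unlike in bulk data, mostly zero counts are normal.

1. Load each matrix with CreateSeuratObject, record the time point, then merge and run JoinLayers.
2. Plot UMIs, detected genes and mitochondrial percentage per sample (zebrafish names usually start with "mt-"). Start by keeping cells above 300 genes and below 10% mitochondrial counts, adjusting to the distributions. Remove doublets with scDblFinder.
3. Run NormalizeData, FindVariableFeatures, ScaleData and RunPCA. Choose PCs from ElbowPlot, typically about 20.
4. Run FindNeighbors, FindClusters at resolution 0.5 and RunUMAP. Colour by cluster, time point and UMI count.
5. Use DotPlot to separate blastema mesenchyme (msx1b, twist1a, prrx1a) from epidermis (epcam, krt4) and immune cells (lcp1).
6. Subset the blastema and repeat steps 3 and 4, so the variable genes reflect differences within it. Inspect VariableFeaturePlot for genes above the trend.
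7. Run FindAllMarkers and plot a heatmap of the top ten per cluster.

Believable subgroups have several specific markers and persist across resolutions of about 0.3 to 0.8. Check whether they simply track depth, cell cycle (pcna, mki67) or dissociation stress (fosab, hsp70l), and remember that you may find a gradient. Hold off on integrating time points, because that can erase regeneration biology.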